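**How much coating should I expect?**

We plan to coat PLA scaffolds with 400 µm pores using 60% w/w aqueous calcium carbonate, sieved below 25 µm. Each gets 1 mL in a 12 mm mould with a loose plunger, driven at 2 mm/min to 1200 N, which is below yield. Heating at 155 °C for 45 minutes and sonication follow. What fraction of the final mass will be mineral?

**Best answer**

Most people would worry about particles being too big to enter, but yours are at most a sixteenth of the pore width.

I would look instead at how long you spend squeezing a thick suspension in a container that leaks. When liquid has time to leave, the remainder stiffens and can stop flowing, although the load keeps climbing. Your plunger needs two and a half minutes to travel 5 mm, and water can slip past it throughout. That is probably why such pressing reaches its target force while getting little slurry inside.

So expect a scarce coating. The evidence is too preliminary to put a number on it.

Plunger speed governs infiltration even with pores as generous as yours. Press in displacement control at 100–200 mm/min straight to 1200 N, then stop. Try a spare first, and if the force overshoots, lower the stop trigger and keep the speed. With that change, mass gained divided by final mass should be roughly 6–8%.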